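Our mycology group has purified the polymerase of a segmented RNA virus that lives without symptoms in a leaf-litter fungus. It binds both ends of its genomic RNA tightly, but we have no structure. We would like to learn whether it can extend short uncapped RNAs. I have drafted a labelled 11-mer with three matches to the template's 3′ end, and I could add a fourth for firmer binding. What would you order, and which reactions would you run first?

Order two-match and three-match versions that are otherwise identical. Firmer pairing helps only if the protein exposes those bases. With a rigidly held template, a primer reaching past the incoming nucleotide site (+1) can extend weakly, then fail when the NTP matching that site is present. Competition is the likely cause, but support comes from one other enzyme, and yours may seat its template differently or let it slide.

Treat template base 2, counted from the 3′ end, as the provisional +1 base. Test both primers without its matching NTP, provided the template still allows extension. Then add that NTP, and finally use all four. Accept a primer only if it works in the complete mix. A disappearing band calls for the shorter overlap.

With a labelled NTP, run no-primer and dinucleotide controls, the latter complementary to bases 1 and 2. Active enzyme may make nothing unprimed, so the dinucleotide is your activity test. Lastly, withhold one NTP and confirm that stalled length equals primer length plus last position copied, minus overlap.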